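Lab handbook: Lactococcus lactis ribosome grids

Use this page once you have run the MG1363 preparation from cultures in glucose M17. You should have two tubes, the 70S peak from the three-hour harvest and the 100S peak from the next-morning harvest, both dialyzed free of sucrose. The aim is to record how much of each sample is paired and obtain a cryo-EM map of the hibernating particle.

1. Inspect grids from both tubes for dimers. The 70S tube may rival the 100S tube, probably because ribosomes carrying dimeric long hibernation promoting factor (HPF) pick up vacant ribosomes after collection.
2. Never assume that tube is a blank, or you may write off real particles. Prepare blanks from cells missing HPF or its C-terminal dimerization domain.
3. Log 2D/(2D+M) from manual counts of dimers (D) and monomers (M). Each dimer counts twice because it holds two ribosomes. Do not quote this as a cellular value.
4. Try the autopicker on your counted images. Dimers are thin in the middle, so switch to hand picking if boxes drift and monomers survive sorting.
5. Keep classes joined consistently through their 30S subunits, at various twists, to exclude coincidental neighbors.
6. Sort both tubes' dimers in one job, tracking origin. Combine them if they intermingle, since extra particles help.
7. Soft-mask one ribosome or subunit during refinement, because the pair flexes.
8. Save some dialyzed 70S for an HPF blot and a repeat gradient. The explanation is unproven, and a fresh 100S peak would place pairing before vitrification.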